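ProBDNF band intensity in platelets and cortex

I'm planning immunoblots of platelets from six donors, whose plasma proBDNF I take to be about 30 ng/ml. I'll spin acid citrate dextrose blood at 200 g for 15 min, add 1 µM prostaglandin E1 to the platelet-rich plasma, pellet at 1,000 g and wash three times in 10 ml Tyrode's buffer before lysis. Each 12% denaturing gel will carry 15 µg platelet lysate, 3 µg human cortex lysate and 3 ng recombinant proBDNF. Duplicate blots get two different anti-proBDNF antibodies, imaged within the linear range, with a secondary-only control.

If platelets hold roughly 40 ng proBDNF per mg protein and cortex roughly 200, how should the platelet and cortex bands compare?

The platelet and cortex bands should be about equally intense, each with roughly a fifth of the signal of the recombinant standard.

The platelet lane holds 0.015 mg protein at 40 ng/mg, or 0.6 ng proBDNF. The cortex lane holds 0.003 mg at 200 ng/mg, which is also 0.6 ng. Your fivefold larger platelet load exactly offsets the fivefold lower concentration.

Plasma proBDNF could inflate the platelet band if enough came through with the pellet, but your washes rule that out. Even 100 µl of trapped plasma contains only 3 ng, and each 10 ml wash dilutes it roughly a hundredfold. After three washes, the soluble carryover is far below a picogram in the whole preparation.

Expect the matching bands at roughly 32 to 35 kDa, with some scatter among donors. The two antibodies may differ in overall brightness, so compare lanes within each blot. Equal bands here mean that platelets contain about one fifth as much proBDNF as cortex per milligram of protein.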